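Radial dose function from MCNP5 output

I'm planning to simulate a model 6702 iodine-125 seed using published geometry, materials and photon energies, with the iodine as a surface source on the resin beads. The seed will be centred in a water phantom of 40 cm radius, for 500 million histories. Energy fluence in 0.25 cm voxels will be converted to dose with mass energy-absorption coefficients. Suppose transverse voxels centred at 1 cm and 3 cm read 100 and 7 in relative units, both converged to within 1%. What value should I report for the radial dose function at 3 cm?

Your dose ratio is 0.07, but the radial dose function removes geometric falloff, so it must be multiplied by the geometry function at 1 cm divided by that at 3 cm. For a point source, that factor is 9. For a line source with the conventional 0.30 cm active length, the transverse values are about 0.993 and 0.1110 per square centimetre, giving 8.94.

One error that does not cancel exactly is voxel averaging, since the dose curves more sharply across the nearer voxel. For an inverse-square field in a cube, the fractional excess is roughly the side length squared divided by twelve times the distance squared. That is about 0.5% at 1 cm and under 0.1% at 3 cm, and attenuation leaves it of the same order. It would shift your result by only about 0.003, less than the statistical uncertainty.

I also considered whether the idealised seed could distort the falloff. Errors in the source coating or capsule thickness can appreciably affect absolute output and dose near the ends. Your two voxels, however, see the source through nearly the same thickness of titanium, and the iodine spectrum is narrow, so those errors largely cancel. Moving the ratio by several percent would take a substantial spectral change, which the iodine's placement on light resin beads is unlikely to produce. The scoring is also appropriate, since electron ranges are tiny compared with the voxels and the phantom provides full scatter at both points.

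I would report g(3 cm) ≈ 0.63, stating the line-source approximation and the 0.30 cm active length. The calculation is 0.07 × 8.94 = 0.626, with a statistical uncertainty of up to about 1.4%, or 0.009. The point-source version gives 0.630, which rounds to the same value.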